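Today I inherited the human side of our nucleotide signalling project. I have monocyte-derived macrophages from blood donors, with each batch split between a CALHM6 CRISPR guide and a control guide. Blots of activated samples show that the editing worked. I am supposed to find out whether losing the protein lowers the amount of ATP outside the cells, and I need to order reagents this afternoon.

Will the channel even be at the surface? CALHM6 seems to stay intracellular until recruited, which probably explains why brief calcium withdrawal releases ATP through CALHM1 but does nothing detectable through abundant CALHM6.

I should therefore collect while activating. Both groups will spend three hours in normal calcium-containing medium with 100 ng/ml LPS and 50 µg/ml poly(I:C). I need 1 mM ARL 67156 throughout, and no washes, so that ATP accumulates. I will compare their increases over inhibitor-only wells. These are mouse conditions, so I will check the timing in human cells first.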